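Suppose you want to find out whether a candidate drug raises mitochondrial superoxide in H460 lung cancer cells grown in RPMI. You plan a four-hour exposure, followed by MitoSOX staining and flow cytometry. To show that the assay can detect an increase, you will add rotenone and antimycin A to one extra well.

**1. If that well looked like vehicle, would the assay be broken?**

Not necessarily. In certain renal carcinoma lines in DMEM, 4–6 hours with these inhibitors adds almost no signal while glucose is present. Without glucose they add a great deal, though starvation alone adds little. Findings vary among labs, and whether lung cells in RPMI behave this way is an open question, so test it.

**2. How would you test it?**

Give vehicle or 0.5 µM rotenone plus 100 µM antimycin A for four hours, each in otherwise identical RPMI with and without glucose. Stain with 5 µM MitoSOX for 30 minutes, wash in PBS and measure live-cell medians. Glucose deprivation kills cells with abundant SLC7A11, a cystine transporter, so use a viability dye. Avoid propidium iodide, which overlaps MitoSOX.

**3. Which medium should the control finally use?**

Compare inhibitors with vehicle within each medium. If there is a clear increase with glucose, stay with regular RPMI. If the increase appears only without glucose, run the drug experiment's positive control in glucose-free RPMI.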